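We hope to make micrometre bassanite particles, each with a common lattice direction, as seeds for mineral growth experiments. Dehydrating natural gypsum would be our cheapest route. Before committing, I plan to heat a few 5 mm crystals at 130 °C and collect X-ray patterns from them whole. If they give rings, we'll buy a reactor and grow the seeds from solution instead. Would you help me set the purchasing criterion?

Your test crystals are millimetres across, but your seeds will be micrometres. Large pieces give bulk-unoriented bassanite, while gypsum ground before heating gives locally single-crystal grains, for reasons still unsettled. Rings could therefore prompt a needless purchase.

Grind first, heat for 1 hour at 130 °C, and examine several grains by electron diffraction, keeping within about 3,400 electrons/Å² at 200 kV. Single-crystal patterns speak only for small grains and the areas probed, so sample across each particle. Hold the order, and base it on whether those particles meet your specification.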